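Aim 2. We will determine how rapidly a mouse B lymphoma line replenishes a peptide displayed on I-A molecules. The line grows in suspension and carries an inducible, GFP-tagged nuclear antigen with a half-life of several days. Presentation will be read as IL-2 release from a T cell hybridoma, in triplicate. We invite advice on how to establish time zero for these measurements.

Review. The aim concerns replacement, yet the only control described acts on production, far upstream. When an output is fed slowly from a stockpile, its first appearance reflects the growth of that stockpile, and may say little about speed once it is full.

Here the stockpile would be the nuclear antigen. In human B-lymphoblastoid lines, such proteins need a week or more after induction to reach full class II presentation. If this lymphoma behaves similarly, using induction as time zero would underestimate replenishment.

I recommend defining time zero by removing epitopes from cells already at plateau. The applicants may have dismissed acid because class II is thought to withstand brief washes. However, pH 3.1 citrate/phosphate for 20 minutes on ice can abolish recognition of both classes on the human lines, and those cells go on presenting afterwards. Why this treatment succeeds is unknown, and the evidence covers only a few DR and DQ epitopes, so success with I-A cannot be assumed.

Add a preliminary milestone: treated cells, neutralised, washed and promptly fixed, should give background IL-2, while peptide-pulsed ones should still stimulate. Confirm survival in culture, adjust the exposure if recognition remains, and then follow recovery in fixed samples against unstripped cells.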